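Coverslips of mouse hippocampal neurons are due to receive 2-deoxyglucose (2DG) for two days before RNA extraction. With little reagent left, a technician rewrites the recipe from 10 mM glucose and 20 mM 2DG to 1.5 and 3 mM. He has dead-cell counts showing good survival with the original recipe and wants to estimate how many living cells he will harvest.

Glucose now sits near the millimolar half-saturation constant, Km, of its transporters. With glucose G, inhibitor D and inhibitor constant Ki, competition gives flux v = Vmax × G/(Km + G + Km × D/Ki). Substituting D = 2G yields

v = Vmax/(1 + 2Km/Ki + Km/G).

Dilution enlarges Km/G, so flux falls despite the unchanged ratio. This may explain why weaker mixtures kill more neurons, even at glucose levels tolerated alone, although that link is untested. He should keep 10/20 mM, or first compare 48-hour death in the diluted mixture against glucose-matched mannitol controls.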